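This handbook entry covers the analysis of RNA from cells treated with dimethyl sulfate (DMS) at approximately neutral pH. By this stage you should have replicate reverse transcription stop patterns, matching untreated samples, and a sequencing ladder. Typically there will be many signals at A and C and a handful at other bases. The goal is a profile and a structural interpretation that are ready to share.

1. Record reproducible U and G stops above background before masking anything, and display them separately. A reactive U may be pseudouridine, which sequencing cannot distinguish from U. Discarding it loses that clue, and invoking unusual folding claims too much.
2. Restrain folding with A and C, the bases DMS chiefly reports on. Set G and U to missing in that file only.
3. Look up reactive uridines among known modification sites, then test them. The link rests on little evidence and other groups' results vary, so establish it for your RNA.
4. Take about 30 micrograms of total RNA that has not encountered DMS. Add the carbodiimide CMCT to 0.17 M in denaturing urea-bicine-EDTA buffer near pH 9, and hold at 37 °C for 10 minutes. Denaturation exposes buried sites.
5. Precipitate, resuspend in 50 mM sodium carbonate with 2 mM EDTA at pH 10.4, and hold at 37 °C for four hours. This clears G and U adducts while sparing those on pseudouridine N3.
6. Run primer extension alongside a control without CMCT. Widespread G and U stops suggest incomplete reversal. Leave strong natural stops unassigned, because they obscure the answer.
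7. Compare the assays. Two positives suggest accessible pseudouridine, CMCT alone suggests shielded pseudouridine, and DMS alone may mean ordinary U in unusual surroundings. DMS silence proves neither pairing nor lack of modification. Until you have CMCT results, write "possible pseudouridine" and give local environment as the alternative.
8. For further support, probe an unmodified transcript and cellular RNA after identical refolding. Bands unique to the cellular sample favor modification. You need both because refolding does not remove pseudouridine.
9. Retain G and U when comparing conditions, since protein binding can erase such bands. The customary threshold is a 1.5-fold change averaged over at least three experiments, which does not demonstrate direct contact.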